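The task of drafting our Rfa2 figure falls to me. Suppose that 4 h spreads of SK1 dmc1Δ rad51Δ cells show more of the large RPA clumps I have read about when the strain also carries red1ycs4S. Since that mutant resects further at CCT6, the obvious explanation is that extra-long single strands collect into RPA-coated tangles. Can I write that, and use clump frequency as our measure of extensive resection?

No, I can do neither. Low Red1 does make these DAPI-poor clumps more frequent in this background, but they are also plentiful in rad50S cells, whose breaks stay unresected. Their nature, their link to Red1 and whether ours contain any resected DNA remain open questions. I will report the percentage of Zip1-positive nuclei with clumps, separately from foci and tracks, counting at least 100 per strain beside a matched rad50S control. My sentence about resection will rest on a CCT6 Southern blot and separately measured break levels.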